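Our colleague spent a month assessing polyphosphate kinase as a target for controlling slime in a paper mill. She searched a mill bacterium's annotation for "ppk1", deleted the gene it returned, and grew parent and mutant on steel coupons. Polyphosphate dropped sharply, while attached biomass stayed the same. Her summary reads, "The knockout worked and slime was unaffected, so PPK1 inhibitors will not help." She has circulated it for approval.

The measurements support a narrower claim: this copy supplies much of the polyphosphate and is dispensable for slime. An inhibitor could also hit a paralog that makes little polyphosphate but controls attachment. In Acinetobacter baumannii, losing PPK1B depletes the polymer and spares biofilm, while losing PPK1A does the opposite.

Before approval, she should search the genome by protein similarity, since names miss copies, and include PPK2. If there is only one enzyme for the reaction, her conclusion is reasonable. Otherwise, she should measure slime and polyphosphate in passage-matched mutants of each copy, above all retaining those with normal polyphosphate. If none loses slime, she should combine deletions.

She can then treat all strains with vehicle or an inhibitor verified against each isoform, at a dose that spares growth. In a genotype-by-treatment ANOVA with Tukey comparisons, the responsible mutant should match the treated parent and respond no further, above the assay's floor. Complementation would confirm it.

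Duplicate PPK1s appear rare and other labs' findings are mixed, so her own isolate must settle the question.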